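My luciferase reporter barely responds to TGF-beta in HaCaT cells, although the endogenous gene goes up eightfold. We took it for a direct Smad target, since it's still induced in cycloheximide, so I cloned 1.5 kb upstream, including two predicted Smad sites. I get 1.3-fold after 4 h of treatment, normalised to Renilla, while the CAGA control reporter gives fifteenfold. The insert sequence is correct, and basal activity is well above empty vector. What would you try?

I'd look for the responsive element outside your 1.5 kb. Smads often act through intronic or distant enhancers, and predicted sites mean little because the motif is so short. Cycloheximide resistance supports a direct response but doesn't locate it. Your controls show that signalling and the basal promoter both work.

These are the possibilities, likeliest first:

- The enhancer is missing. Check published SMAD2/3 ChIP-seq from HaCaT cells or keratinocytes, with H3K27ac or accessibility tracks, across about 100 kb on either side. Clone the best three or four peaks as 500 to 1,000 bp fragments, in front of both a minimal promoter and your own. Keep neighbouring AP-1 sites, since Smads often need partners.
- Four hours is too early. Luciferase accumulated before treatment can hide induction from an active promoter, whereas CAGA has very little background. Try 8, 16 and 24 h after overnight culture in 0.2% serum, with 2 to 5 ng/ml TGF-beta, or use destabilised luciferase. Include an SB431542 well at 10 µM to reveal autocrine signalling, and check that raw Renilla isn't rising with treatment.
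- The mRNA is being stabilised. That could also survive cycloheximide, and a promoter reporter would miss it. If so, compare decay after actinomycin D and test the 3' UTR in a reporter.
- The element needs chromatin. An integrated lentiviral reporter may then respond where a transient plasmid doesn't.

Before cloning, run the longer reporter time course alongside intronic qPCR of the endogenous gene at 0, 1, 2 and 4 h, using DNase-treated RNA. A later luciferase response means you only need to change the timing. Rising pre-mRNA with a flat reporter points to a missing element or chromatin, while flat pre-mRNA points to stability. Also confirm that your fragment adjoins the start site HaCaT cells actually use.

If you tested cycloheximide at only one late time, repeat it when the gene first rises. RNA can catch up under the drug and hide an early inhibition, so the response could be partly indirect.

Once a fragment responds, mutate its Smad sites and confirm binding by ChIP-qPCR at 1 h. If none does, target the endogenous peaks with CRISPRi.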